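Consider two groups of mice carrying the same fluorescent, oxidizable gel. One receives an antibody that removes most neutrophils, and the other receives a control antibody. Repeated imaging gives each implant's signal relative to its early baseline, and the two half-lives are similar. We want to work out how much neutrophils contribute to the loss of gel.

Signal falls as gel is cleaved and cleared. In a simple model, let N be the number of neutrophils at the implant and q their oxidant output per cell. The supply is S = qN. Suppose the degradation rate levels off as supply rises, so that k = kmax × S/(K + S), where K is the supply giving half the maximum rate.

Depletion changes S to fS, where f is the depleted explant count divided by the control count. Whenever fS remains well above K, the rate stays near kmax. Similar half-lives can therefore arise even if neutrophils do all the work.

An informative test must push S toward zero, and there are two ways to do so. Remove q by using gp91phox-deficient mice, compared with matched controls, and look for gel persistence. Then remove N temporarily by irradiation and stem cell transplantation, and sample explants to see whether a plateau ends as neutrophils return.

Both outcomes together support a key role for functional neutrophils. Saturation is only a plausible model, and both interventions reach other phagocytes, so specificity requires neutrophil-restricted deletion or rescue.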